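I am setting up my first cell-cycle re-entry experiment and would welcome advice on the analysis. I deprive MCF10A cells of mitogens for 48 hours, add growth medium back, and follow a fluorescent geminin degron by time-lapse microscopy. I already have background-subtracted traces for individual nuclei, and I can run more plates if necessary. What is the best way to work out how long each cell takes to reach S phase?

You need two quantities: the time each cell's reporter turns on, and the typical wait from then until DNA synthesis is detectable.

It is tempting to skip the second, because the reporter accumulates once APC/C-Cdh1 switches off, and cycling cells begin replicating at about that time. Slow fluorophore maturation might even suggest that the signal comes late. Yet in the first cycle after starvation, MCF10A cells show detectable EdU only about an hour after onset. Replication stress may contribute, but the cause is unproven.

First, estimate onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) to the stretch where each trace begins its lasting rise. Keep this procedure fixed, as the wait you measure depends on it.

Second, image a plate containing both released and continuously growing wells. Once plenty of cells are entering S phase, label with EdU for 10–15 minutes, fix straight away, and pair the stained cells with their traces.

Third, group the cells by how long before fixation their onset occurred. Start with 20–30 minute groups and try for over 50 cells apiece.

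Fourth, graph median EdU by group, keeping the conditions apart. Define d as the time from which the median stays above that of reporter-low G1 cells. Expect released cells half an hour past onset to be near background still.

Fifth, calculate entry time as t0 + d − release time.

Verify that replicates agree and that growing cells give a d of about zero. Look at individual EdU values on a log scale too, since medians conceal early starters and very slow synthesis may go unseen. Individual cells will scatter around the correction.

If you cannot calibrate, either declare an assumed one-hour delay or report the raw times as APC/C-Cdh1 inactivation. That hour rests on limited evidence from one line. Never add it to cycling cells, and measure afresh for later cycles or other lines, reporters or routes into quiescence.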